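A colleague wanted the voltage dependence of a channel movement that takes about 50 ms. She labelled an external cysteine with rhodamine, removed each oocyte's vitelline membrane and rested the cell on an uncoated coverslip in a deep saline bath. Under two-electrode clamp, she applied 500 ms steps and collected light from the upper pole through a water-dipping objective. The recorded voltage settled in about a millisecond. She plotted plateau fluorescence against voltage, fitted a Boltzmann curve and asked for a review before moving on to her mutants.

Her approach is appropriate. A peeled oocyte on bare glass causes trouble when the light comes from its underside, as in TIRF. That membrane seals against the coverslip and charges through a thin, resistive film of saline, so it needs a hydrated polymer cushion to follow the command promptly. Her light comes from the upper pole, which faces open solution. The electrodes give a fair account of the voltage there, and coating the coverslip is unnecessary.

She can complete the analysis in the ordinary way.

1. Confirm that the measured voltage reaches the command during every step, especially where currents are largest. Exclude cells with a growing leak or an unstable holding current.
2. Label and record uninjected oocytes in the same manner, to check that the voltage-dependent signal belongs to the expressed channel.
3. Correct for bleaching with sweeps taken at the holding potential under the same illumination.
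4. Average repeated sweeps at each voltage. Calculate ΔF/F by subtracting the prepulse baseline from the plateau and dividing by that baseline.
5. Verify that each trace has levelled off. Her steps last about ten times as long as the movement, which should be ample, although slower mutants may need longer pulses.
6. Normalize each cell's values and fit F(V) = 1/[1 + exp((V½ − V)/k)], where V½ is the midpoint and k is the slope factor. The voltage range should reach saturation at both ends.
7. Fit exponentials if she also wants time constants, starting after the voltage has settled. A clamp that takes a millisecond barely distorts a movement this slow.
8. Report the mean and spread of the fitted values across cells, using more than one batch of oocytes.

With those routine checks passed, her curve stands, and she can record the mutants in the same chamber on the same uncoated glass.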